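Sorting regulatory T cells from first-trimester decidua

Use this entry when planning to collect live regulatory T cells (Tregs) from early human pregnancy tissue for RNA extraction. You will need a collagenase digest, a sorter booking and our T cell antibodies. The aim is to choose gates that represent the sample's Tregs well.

1. Avoid assuming that blood's CD25-high CD127-low gate transfers. In collagenase-digested term decidua, it discards some Tregs because they express CD127.
2. Try CD25-high CD26-low for Tregs and CD25-low/intermediate for conventional CD4+ cells. This is workable at term, but findings vary between labs and it isn't established earlier in pregnancy.
3. To test it, stain an aliquot for CD4, CD25, CD26 and CD127, then fix and stain FOXP3 and Helios.
4. Holding the CD25 threshold constant, compare both Treg gates for purity and recovery of double-positive cells, since purity alone hides losses. Choose your gate on both measures.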